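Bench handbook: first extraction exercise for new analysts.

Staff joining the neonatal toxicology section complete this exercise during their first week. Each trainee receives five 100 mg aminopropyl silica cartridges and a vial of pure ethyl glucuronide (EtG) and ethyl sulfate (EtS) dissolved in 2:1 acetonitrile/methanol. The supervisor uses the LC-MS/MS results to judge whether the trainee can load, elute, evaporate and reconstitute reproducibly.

Use a single methanolic ammonia elution. Meconium would shed interferences into that eluent and would require ammonia in acetonitrile for EtS, followed by a 1% methanolic formic acid wash and 3% acid for EtG. The training vial has no matrix, so fractionation gains nothing.

1. Pass 1 mL methanol, then 1 mL of 1% aqueous formic acid, to wet and charge the sorbent.
2. Load 1 mL of solution slowly, allowing both anions to bind.
3. Rinse with 1 mL methanol and dry for 3 minutes to clear the loading solvent.
4. Elute with 1 mL of fresh 5% ammonium hydroxide in methanol, which neutralizes the sorbent and frees both compounds.
5. Evaporate under nitrogen at 50 °C and add 100 µL of 0.1% aqueous formic acid, giving a solvent suitable for injection.
6. Compare peak areas with a directly prepared standard at the expected final concentration. Recovery should be nearly complete, so low or scattered values call for a review of handling.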